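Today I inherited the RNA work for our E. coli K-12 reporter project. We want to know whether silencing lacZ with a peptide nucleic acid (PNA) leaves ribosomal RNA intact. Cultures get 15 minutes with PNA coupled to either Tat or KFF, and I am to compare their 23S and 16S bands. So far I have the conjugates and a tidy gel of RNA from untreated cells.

That gel cannot validate my extraction. In Salmonella exposed to Tat-PNA, hot formamide markedly shifts both bands despite column cleanup, whereas mild lysozyme lysis with identical columns does not. Free Tat and lower-dose KFF or RXR conjugates aren't known to do this, so they cannot stand in for it.

E. coli may differ. I'll split cultures treated with each intact conjugate, including scrambled versions, between formamide and lysozyme (0.5 mg/mL in TE, five minutes, room temperature). After identical cleanup, I'll run them beside untreated RNA and adopt the lysis whose bands align.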